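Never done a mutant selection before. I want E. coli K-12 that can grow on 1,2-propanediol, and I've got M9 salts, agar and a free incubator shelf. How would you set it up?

I'd select on M9 plates with propanediol as the only carbon source, and run a liquid enrichment alongside, since good growth can take more than one mutation. The usual mutants express fucO constitutively, letting them oxidise L-1,2-propanediol to lactaldehyde, which AldA converts to lactate.

1. Autoclave the salts and agar separately, then combine to give 1× M9 and 1.5% agar. Add sterile MgSO4 to 2 mM, CaCl2 to 0.1 mM and racemic propanediol to 0.4% (v/v), or 0.2% for the pure L form. Include anything your strain requires, such as thiamine.
2. Pour a few glucose plates (0.2%) to check the medium, and some without carbon to show background growth.
3. Grow five cultures from separate colonies in M9 with 0.2% glycerol at 37°C, so your mutants arise independently. A prototroph such as MG1655 is easiest. Freeze the parent.
4. Wash twice in M9 salts, concentrate tenfold and spread 100 µL, roughly a billion cells, on each of three selection plates per culture, plus the controls.
5. Incubate at 37°C for up to three weeks, loosely bagged to prevent drying. Check every few days for colonies that clearly outgrow the haze on the plates without carbon.
6. Restreak candidates twice on propanediol beside the parent, confirm growth in liquid and freeze one per starting culture in 15% glycerol.

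For the enrichment, shake three cultures in M9 with 0.4% propanediol and 0.05% glycerol, transferring 1:100 every two or three days. The glycerol keeps cells dividing while mutants accumulate. Once the density exceeds a control with glycerol alone, withdraw the glycerol gradually and streak out. This can take weeks to months, but is the better bet if the plates stay blank.

Long incubations attract contaminants, so confirm that your isolates are E. coli. PCR across the region between fucA and fucP is also worthwhile, as a larger band than the parent's suggests the classic IS5 insertion.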